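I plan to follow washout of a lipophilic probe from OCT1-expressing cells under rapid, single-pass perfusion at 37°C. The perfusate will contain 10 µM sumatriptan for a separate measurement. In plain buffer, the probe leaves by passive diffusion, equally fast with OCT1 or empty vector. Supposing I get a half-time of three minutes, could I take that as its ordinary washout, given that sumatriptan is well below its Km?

Most people would worry about released probe re-entering, but your single-pass flow carries it away.

The detail that catches my eye is a transporter substrate outside preloaded cells. When two compounds rely on the same limited exit, one can delay the other. Sumatriptan at your dose roughly doubles retention of dobutamine within two minutes, possibly by blocking OCT1 from inside, so being below the uptake Km is no protection in itself.

For that to happen, however, OCT1 must carry an appreciable share of the outgoing probe. Yours diffuses through the membrane just as quickly without it, so occupying the transporter takes away no route that matters. Yes, you could read three minutes as the ordinary washout half-time. Fit the decay as usual, and report it with your temperature and perfusion conditions.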